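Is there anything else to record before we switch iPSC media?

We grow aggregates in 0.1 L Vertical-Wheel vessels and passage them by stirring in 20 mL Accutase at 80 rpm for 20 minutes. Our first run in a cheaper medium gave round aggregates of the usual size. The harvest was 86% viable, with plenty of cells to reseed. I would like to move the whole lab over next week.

**Best answer:** Find out what fraction of the cells survived the harvest. After a medium change, stirred dissociation can lose roughly one to two thirds of them while viability stays above 80%. Cells that burst or get caught in released DNA never reach the counter.

Run an expendable vessel beside one in your old medium. With all aggregates suspended, usually at 40–60 rpm, withdraw 3 mL from each and note the volume left. Pellet the sample and give it 20 minutes in 1 mL Accutase at 37°C, flicking every five minutes and triturating only at the end. Count in triplicate and divide by three to get the culture density. Then harvest normally.

Recovery (%) = 100 × total harvested cells / (culture density × remaining volume).

Replicate harvests in the old medium set your pass mark. Since tube and vessel get equal enzyme time, a large shortfall suggests shear, although that mechanism is unproven. Simply digesting for less time may not help. Switch only after recovery, fold expansion and morphology hold for three vessel-to-vessel passages.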